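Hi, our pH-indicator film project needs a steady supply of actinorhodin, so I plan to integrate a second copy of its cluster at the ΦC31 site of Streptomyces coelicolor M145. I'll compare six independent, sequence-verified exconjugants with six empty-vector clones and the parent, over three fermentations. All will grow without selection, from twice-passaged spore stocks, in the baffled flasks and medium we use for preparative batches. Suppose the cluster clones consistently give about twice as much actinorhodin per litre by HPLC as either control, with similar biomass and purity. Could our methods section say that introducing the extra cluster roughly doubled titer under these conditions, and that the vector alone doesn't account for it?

Your sentence makes two claims, one about the size of the increase and one about its cause. The obvious threat to the first is that actinorhodin production varies considerably between S. coelicolor clones and between fermentations. However, a lucky isolate or an unusually good batch would not produce a consistent doubling across six independent, verified exconjugants and three runs. HPLC with similar purity makes it unlikely that you are counting other pigments, and similar biomass rules out simply having grown more mycelium.

For the cause, the main concern is that integration at the ΦC31 site can itself alter antibiotic production, as might conjugation and selection. Your empty-vector clones share that history. If the vector depressed production, comparison with those clones alone could exaggerate the benefit, but you would be seeing the same doubling against the parent.

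The duplicated sequence could also recombine, or the construct could be lost without selection. ΦC31 integrants are generally stable, though, and your measurements come from twice-passaged stocks grown without antibiotic, so any loss over that period is already reflected in the titer. Likewise, although aeration and medium strongly affect production, you are testing in the flasks and medium you actually use for preparative batches.

The experiment does not distinguish extra biosynthetic enzyme dosage from an extra copy of the pathway activator, actII-ORF4. That would matter for a mechanistic claim, but the activator is part of the cluster, so your wording holds either way.

With those results, there is little risk of overstating anything. Run the comparison as planned, and say that introducing the extra cluster roughly doubled titer under these conditions and that the vector alone does not account for it.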